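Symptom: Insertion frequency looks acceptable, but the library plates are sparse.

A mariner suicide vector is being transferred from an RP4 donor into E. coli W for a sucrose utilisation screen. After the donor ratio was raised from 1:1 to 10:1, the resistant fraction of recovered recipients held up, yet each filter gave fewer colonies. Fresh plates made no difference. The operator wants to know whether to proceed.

Approving this run on its resistant fraction would overlook any collapse in the number of living recipients. One percent of a million survivors is a hundredfold smaller harvest than one percent of a hundred million.

Likely cause: The vector provides no entry exclusion, leaving cells open to repeated, damaging conjugation when donors abound. This is known as lethal zygosis.

Remedy: Insert an RP4 trbK cassette, with recipient-active transcription and translation signals, between the transposon ends. Recipients then make their own exclusion protein after transfer. Expressing it solely in the donor will not help them. The retained gene may affect growth or future RP4 crosses. Backbone placement avoids retention, but is unproven and needs a direct comparison.

Confirmation: Prepare three filters per vector at each ratio, matching recipient input and incubation time, plus recipient-only filters. Select against donors and titre total and resistant cells. Survival equals the total divided by the recipient-only titre. The diagnosis holds if it sinks at 10:1 and rebounds with trbK. Proceed with the highest mutant count per filter.

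If unresolved: Check whether restriction or CRISPR destroys the incoming DNA, and lower the ratio or contact time.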